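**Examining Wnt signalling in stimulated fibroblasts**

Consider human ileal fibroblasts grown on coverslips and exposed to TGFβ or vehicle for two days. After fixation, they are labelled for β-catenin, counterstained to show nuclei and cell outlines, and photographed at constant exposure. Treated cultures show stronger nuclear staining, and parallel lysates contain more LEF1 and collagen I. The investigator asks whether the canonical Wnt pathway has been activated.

The informative quantity is the nuclear:cytoplasmic ratio. Nuclear staining alone is ambiguous because TGFβ can enlarge the β-catenin pool throughout the cell without engaging Wnt-dependent transcription. LEF1, collagen I and even dephosphorylated "active" β-catenin may increase under the same circumstances.

Measure mean fluorescence in each nucleus (N) and in the remainder of that cell (C). Obtain the corresponding backgrounds, N₀ and C₀, from cells stained without primary antibody, and calculate:

**R = (N − N₀) / (C − C₀).**

Doubling the specific signal in both compartments leaves R unchanged. By contrast, a true activator such as APC knockdown should increase both N and R, and belongs in the design as a positive control. Summarise R for each independent experiment, compare it with the matched vehicle, and present N and C too. Where both intensities increase but R holds or declines, the finding is accumulation without nuclear enrichment.

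Evidence for this behaviour comes largely from one cell line, and results elsewhere are mixed. Verify the interpretation in your cultures with a serum-matched TOP/FOP reporter assay.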